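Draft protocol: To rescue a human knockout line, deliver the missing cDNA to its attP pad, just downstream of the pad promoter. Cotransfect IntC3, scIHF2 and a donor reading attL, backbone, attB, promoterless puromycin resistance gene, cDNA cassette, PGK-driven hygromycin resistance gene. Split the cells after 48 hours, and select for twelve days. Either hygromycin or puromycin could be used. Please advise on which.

Comments: One of these selections works only if the DNA arrives in a particular arrangement, yet the donor can recombine in several ways. Whenever survival depends on a predicted arrangement, an error in the prediction can kill successful cells before anyone examines them.

Puromycin resistance here relies on entry through attB, which would put the gene next to the pad promoter. Entry through attL puts the entire backbone between them. Cells with a perfectly usable rescue cassette could then die, and you would blame poor integration.

Although phage biology points to attB, IntC3 given both sites favours attP × attL, and does not remove the backbone first. Nobody knows why, and the evidence covers just one locus in one line, so the other routes still need testing. Hygromycin is the better choice because its marker brings its own promoter, though random integrants will survive too.

1. Draw the expected locus as pad promoter, attP, backbone, unused attB, cargo, attL, downstream pad sequence. Also draw attB insertion and insertion of a backbone-free circle.
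2. Select with hygromycin, and pick several times as many colonies as you need.
3. Amplify from the pad promoter into the backbone, and from the cargo's far end into the pad sequence downstream of the insertion. Test for the alternative maps in parallel.
4. Subclone positives, sequence both junctions, and confirm the internal order by PCR.
5. Before measuring rescue, check copy number with a Southern fragment that extends into the genomic flank.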